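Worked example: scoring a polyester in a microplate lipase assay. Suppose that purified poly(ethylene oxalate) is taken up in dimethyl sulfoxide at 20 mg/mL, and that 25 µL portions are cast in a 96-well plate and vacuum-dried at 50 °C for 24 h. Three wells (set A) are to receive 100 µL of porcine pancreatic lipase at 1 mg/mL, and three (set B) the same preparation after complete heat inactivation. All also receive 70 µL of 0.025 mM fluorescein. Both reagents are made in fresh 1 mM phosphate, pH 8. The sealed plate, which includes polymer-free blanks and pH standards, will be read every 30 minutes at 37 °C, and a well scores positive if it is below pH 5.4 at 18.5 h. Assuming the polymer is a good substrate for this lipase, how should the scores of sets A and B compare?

Fluorescein dims as the pH falls, so your readout responds to acid from any source. The question is what this polymer would do without active lipase. Oxalate esters are unusually prone to hydrolysis because each carbonyl activates its neighbour, and poly(ethylene oxalate) degrades in water alone, releasing oxalic acid and strongly acidic monoesters.

Very little of that is needed. Each well contains 0.5 mg of polymer, or about 4.3 µmol of repeat units and 8.6 µmol of ester bonds. The 170 µL of buffer contains only 0.17 µmol of phosphate, so roughly 0.15 to 0.2 µmol of acid, allowing for some buffering by the protein, will take it to pH 5.4. That corresponds to cleaving about 2% of the ester bonds. A thin cast deposit of this polymer, starting at pH 8 and held at 37 °C for 18.5 hours, is very likely to exceed that unaided. Your polymer-free blanks will stay near their starting pH and cannot reveal this background.

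You should therefore expect both sets to score positive, three of three in A and three of three in B, even though the polymer is a good substrate. Set A may cross the threshold sooner, but the endpoint would look the same if the lipase did nothing. Use the half-hourly readings to compare early acidification rates or times to threshold, and add a polymer-plus-buffer control. If both sets fall too quickly to separate, increase the buffer strength or use a pH-stat, and count only the excess rate over set B as enzymatic.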